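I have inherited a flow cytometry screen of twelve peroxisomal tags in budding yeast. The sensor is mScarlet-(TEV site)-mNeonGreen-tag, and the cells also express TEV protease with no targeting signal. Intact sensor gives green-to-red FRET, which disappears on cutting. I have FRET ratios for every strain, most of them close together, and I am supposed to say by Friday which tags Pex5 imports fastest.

Each FRET ratio sums over molecules with three possible histories. Some were cut in the cytosol, some were imported and stayed whole, and some were imported and then cut. The screen assumes that the last group is empty. But Pex5 delivers folded cargo along with whatever is bound to it, which could well include TEV. The cytometer scores early and late cuts alike, just as a blot would, so similar ratios might cover a tenfold spread in import before cleavage.

What separates those histories is where mScarlet finishes. An early cut removes its tag and leaves it outside, while a late cut leaves it enclosed. I need a confocal microscope.

First, I'll keep sensor expression constant and set up about a hundredfold range of protease, plus none.

Second, I'll image both colours, exciting mScarlet directly so that its brightness does not depend on FRET. Green should be in spots everywhere, and red should be in spots without protease. That only shows that the sensor arrives eventually.

Third, I'll pick one protease level for all twelve tags at which I can measure red both in spots and in the cytosol.

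Fourth, I'll draw peroxisome masks from green, subtract background, and divide mean red inside the masks by mean cytosolic red to get B.

Fifth, I'll compute the fraction imported before cutting, f = Bv/(Bv + 1 − v), with v = 0.0085 for the peroxisomal fraction of cell volume. Higher is better. These will be rough numbers, since peroxisomes are barely resolved and their volume changes with growth conditions.

I know of no direct proof that TEV rides in, so I want separate support for the ranking. I'll put the best and worst tags on VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. Better sequestration should give less pigment. Finally, I'll try the winner on our real cargo, because neighbouring residues matter.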